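Can a perfectly calibrated measurement give the wrong amount? In maize leaves, the mass spectrometry peak for one sugar phosphate overstates how much takes part in photosynthesis. Feed the leaf heavy carbon dioxide, and much of that peak never becomes labelled, possibly because it includes a separate pool or an indistinguishable compound. Calibration cannot tell you whether a whole signal belongs to the process you care about.

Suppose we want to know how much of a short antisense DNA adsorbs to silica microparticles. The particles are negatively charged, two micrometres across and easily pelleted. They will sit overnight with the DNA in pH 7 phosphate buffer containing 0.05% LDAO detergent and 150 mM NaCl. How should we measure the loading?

The tempting method, subtracting what stays dissolved from what went in, also yields a total, and any other loss will swell it. Missing DNA corresponds to the whole leaf peak, and adsorbed DNA to the part that labels. We could mistake a poor carrier for a useful one. A label won't help us, though, since labelled DNA would reach the pellet by either route.

The second route to suspect is LDAO. At 0.05%, it can deplete CpG oligonucleotides in neutral saline, apparently by precipitation with nothing visible, mimicking adsorption to negative aluminum adjuvants. Reports are mixed, and for our DNA this is only a suspicion.

So begin without particles. Incubate DNA overnight with and without LDAO, spin, and read absorbance at 260 nm against matched blanks. You need the detergent-free tube because a control containing LDAO could share the loss. If recovery falls short, lower the detergent, and measure loading by subtraction only once recovery is complete.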